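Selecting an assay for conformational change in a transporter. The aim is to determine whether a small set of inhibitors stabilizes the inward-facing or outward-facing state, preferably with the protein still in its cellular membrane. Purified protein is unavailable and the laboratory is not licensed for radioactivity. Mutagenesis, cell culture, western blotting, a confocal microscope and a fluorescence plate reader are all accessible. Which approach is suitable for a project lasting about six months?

I would use substituted cysteine accessibility, with a biotinylation and western blot readout. It works in cell membranes, needs only what you have, and can report on each permeation pathway separately.

Start with a tagged transporter, replacing any reactive native cysteines. Using structures or homology models of both states, choose three or four positions lining each pathway, away from the inhibitor site, and introduce single cysteines. Keep mutants that reach the surface and retain transport and inhibitor sensitivity, ideally tested with a fluorescent substrate.

For extracellular sites, preincubate intact cells with inhibitor at ten or more times its Ki, then add MTSEA-biotin, starting around 0.1 to 1 mM for five to ten minutes. For cytoplasmic sites, use membrane fragments or cells permeabilized with digitonin. Titrate the digitonin from zero to beyond 25 µg/mL and choose the lowest dose that gives maximal labeling while preserving ligand binding, because incomplete permeabilization can make an exposed cysteine look buried. Bulky reagents may still not reach some sites, so check labeling early. Wash, quench, lyse, capture on streptavidin beads and blot for the tag, normalizing to input. Make the reagent fresh and omit reducing agents until elution. Titrate it to roughly half-maximal labeling, because saturation hides differences.

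An inward-stabilizing inhibitor should increase cytoplasmic labeling and decrease extracellular labeling, while an outward-stabilizing one should do the reverse. Look for that reciprocal pattern, since protection alone could be direct obstruction or an occluded state. Include vehicle, the cysteine-free background and, if available, reference ligands for each state. Allow two months for constructs, one for optimization and three for measurements and repeats.

If cysteine modification inactivates your transporter, residual fluorescent substrate uptake or ligand binding gives a faster plate reader version, provided the inhibitors wash out. Cytoplasmic sites need binding and the same digitonin titration, even with nominally permeant MTSEA, as uptake collapses on permeabilization. If the native cysteines prove indispensable, try limited proteolysis of membranes, although assigning the patterns requires reference ligands. A FRET sensor is better for following changes in live cells, but developing one could consume the whole six months.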